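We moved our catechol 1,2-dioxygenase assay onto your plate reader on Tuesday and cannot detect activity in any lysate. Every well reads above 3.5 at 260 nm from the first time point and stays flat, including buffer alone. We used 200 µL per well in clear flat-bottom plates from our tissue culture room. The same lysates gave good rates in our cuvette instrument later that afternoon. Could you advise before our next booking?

The plates are almost certainly the problem. Tissue culture plates are polystyrene, which blocks light at 260 nm, so even buffer reads at the instrument's limit. Your cuvette results show that the lysates are fine.

Please bring UV-transparent plates, such as Greiner UV-Star or Corning UV plates, and read them without a lid or seal. A quartz plate also works. Before preparing samples, check that 200 µL of water reads below about 0.1, then check your buffer. If only the buffer is high, look for an absorbing additive such as Triton X-100. If water is still high, ask us to check the reader's settings and optics.

For the assay, keep 200 µL per well and use 100 to 200 µM fresh catechol. Try two or three lysate dilutions, aiming for a starting absorbance below 1, since nucleic acids absorb strongly here. Add catechol last with a multichannel pipette, mix briefly, and read every 15 to 20 seconds for five minutes. Include controls without lysate and without substrate, plus a lysate you have measured in a cuvette that day.

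Expect raw slopes around 55 to 60% of those in a 1 cm cuvette because the light path is shorter. If the plates will not arrive before your booking, try borrowing one from a group that quantifies DNA by plate absorbance.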